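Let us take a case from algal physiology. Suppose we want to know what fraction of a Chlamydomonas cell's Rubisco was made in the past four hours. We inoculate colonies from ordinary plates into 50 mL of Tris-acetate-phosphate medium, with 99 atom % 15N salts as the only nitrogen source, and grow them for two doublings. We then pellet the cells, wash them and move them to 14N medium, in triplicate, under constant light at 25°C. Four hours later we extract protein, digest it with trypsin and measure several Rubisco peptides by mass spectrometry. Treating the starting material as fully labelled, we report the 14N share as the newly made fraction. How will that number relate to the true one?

A cell lifted from an ordinary plate contains almost entirely 14N. In the heavy medium it begins building with 15N, but it keeps most of its existing Rubisco, a stable protein that is mainly diluted by growth. After one doubling about half is still light, and after two about a quarter is. Degradation reduces that somewhat, but also returns 14N to the amino acid pools. The 99% describes the salts, while the cells reach only about 75%. For this residue to be negligible it would need to be a percent or two, so it is a large error.

The cell is then pelleted, washed and resuspended. A prompt transfer interrupts growth only briefly, and it resumes making Rubisco from 14N. Some internal 15N enters the first new molecules, which lowers the apparent new fraction, but free amino acid pools are small relative to four hours of synthesis. This is unlikely to offset the inherited light protein. At harvest, a light peptide made on the plate looks the same as one made during the chase.

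If the true new fraction is f, the reported share will be approximately 0.25 + 0.75f. With a doubling time of roughly eight hours and little degradation, f would be about 0.29 and the reported value about 0.47. Even cells making no Rubisco would appear to have made a quarter of it. Replicate cultures and different peptides would all agree on the inflated figure.

The number will therefore substantially overestimate new synthesis, by roughly 1.6-fold in this example. The remedy is to label for at least seven doublings, subculturing as needed, and to measure a sample at the moment of transfer. If only two doublings are possible, the measured starting 14N share, b, and final share, s, give the corrected estimate f = (s − b)/(1 − b).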